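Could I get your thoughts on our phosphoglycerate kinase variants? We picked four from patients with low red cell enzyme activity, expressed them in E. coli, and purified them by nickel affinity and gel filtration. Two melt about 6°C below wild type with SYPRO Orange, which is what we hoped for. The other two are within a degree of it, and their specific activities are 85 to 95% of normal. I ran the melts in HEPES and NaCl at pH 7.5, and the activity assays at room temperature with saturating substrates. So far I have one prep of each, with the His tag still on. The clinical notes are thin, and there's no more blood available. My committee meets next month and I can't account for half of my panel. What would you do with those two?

I'd test their kinetics and survival at 37°C. Saturating substrates can hide a binding defect, and a normal Tm can hide slow inactivation, which matters in red cells because they cannot replace protein.

1. Measure Km for 3-phosphoglycerate and MgATP at 37°C, using about eight concentrations from 0.2 to 10 times the wild-type Km. For a quick first look, drop each substrate in turn below its Km.

2. Incubate at about 0.1 mg/mL with DTT, at 37°C for several days and 45°C for a few hours, and follow residual activity. Include wild type and one low-Tm variant as controls. Run a parallel set in 30% (w/v) Ficoll 70, with its own unheated controls, and see whether either variant falls behind wild type. Red cells are packed with hemoglobin, and crowding favors aggregation, so dilute buffer can hide a defect. That may not apply to PGK, but it's cheap to check.

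3. If both tests are normal, compare soluble expression at 37°C, since purification selects the molecules that folded. A cycloheximide chase in mammalian cells is the longer follow-up.

4. Run the nucleotide changes through SpliceAI and check gnomAD today. Your cDNA constructs would miss a splicing defect, which a minigene can test without blood. PGK1 is X-linked, so numerous hemizygous males would suggest a benign variant.

Start a second prep of both alongside wild type, because 85 to 95% is within ordinary prep variation. The tag can stay for now.

For the committee, two destabilized variants and two with near-normal Tm and turnover is a respectable result. If those two pass everything, report them as having no defect detected, with causality unproven.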